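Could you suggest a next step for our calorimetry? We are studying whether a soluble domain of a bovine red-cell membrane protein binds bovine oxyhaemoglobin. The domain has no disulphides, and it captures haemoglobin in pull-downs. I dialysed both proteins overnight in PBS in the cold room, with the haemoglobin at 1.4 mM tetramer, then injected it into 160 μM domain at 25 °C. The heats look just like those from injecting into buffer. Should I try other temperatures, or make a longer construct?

Repeat the preparation before changing either. Millimolar oxyhaemoglobin left overnight without reductant can give a false negative, even in the cold. Autoxidation releases superoxide and peroxide, which probably damage the binding surfaces. Your pull-downs could escape this by using dilute protein.

Start with fresh proteins, because the damage may be irreversible. Dialyse both overnight at 4 °C in PBS containing fresh 1 mM β-mercaptoethanol, which is 70 μL of neat liquid per litre. Make all dilutions with that dialysate. Inject 2 μL portions of about 1.3 mM tetramer into your 160 μM domain at 25 °C, and subtract a complete haemoglobin-into-dialysate run to remove the heat of tetramer dissociation.

As a cross-check, gel-filter fresh proteins into one buffer and promptly titrate 600–800 μM domain into 20–40 μM haemoglobin, subtracting a domain-into-buffer blank.

The evidence for this precaution is limited, so test a known binder against both old and protected haemoglobin. Binding to only the protected batch points to handling. If your domain still gives no heat after protection, change the temperature.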